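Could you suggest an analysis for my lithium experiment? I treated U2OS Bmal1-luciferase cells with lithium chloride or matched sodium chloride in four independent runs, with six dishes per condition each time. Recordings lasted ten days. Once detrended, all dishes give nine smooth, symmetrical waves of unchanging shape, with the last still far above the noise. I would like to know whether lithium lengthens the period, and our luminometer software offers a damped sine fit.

Use the fit in your software. Exclude the first day, inspect the residuals, and obtain one period per dish. Calculate the lithium-minus-control difference within each run, then report the mean of those four differences with a t-based confidence interval.

A single fit becomes risky when rhythms are brief and shallow, because changing cycle shapes can make peaks, troughs and crossings disagree about the direction of an effect. Your nine clear waves hold their shape in both conditions, so that source of bias is absent and you need no additional estimators.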